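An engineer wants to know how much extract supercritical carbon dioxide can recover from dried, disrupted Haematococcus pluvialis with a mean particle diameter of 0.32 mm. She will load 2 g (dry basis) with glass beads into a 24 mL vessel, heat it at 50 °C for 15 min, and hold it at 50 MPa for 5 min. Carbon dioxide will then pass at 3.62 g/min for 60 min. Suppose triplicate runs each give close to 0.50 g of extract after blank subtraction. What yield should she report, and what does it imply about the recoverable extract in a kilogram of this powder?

The yield is extract mass divided by dry feed mass, so 0.50 g from 2 g is 25%. Extending this to a kilogram depends on whether the run approached exhaustion or was limited by flow.

Faster flow shortens the solvent's contact time, which could leave extract behind. Here, however, about 217 g of carbon dioxide passes, or 109 g per gram of powder. The average loading is only 2.3 mg/g, against a rough oil solubility of 10 to 20 mg/g at 50 MPa and 50 °C, so solvent capacity is ample. The particles also remain in solvent for the full hour whatever the flow. With disrupted cells, a radius of 0.16 mm and a rough effective diffusivity of 10⁻¹¹ to 10⁻¹⁰ m²/s, the characteristic extraction time is several minutes or less. Flow should therefore mainly affect the early extraction rate, with little effect on the final mass.

She should report a yield of about 25% by dry weight (250 mg/g) under the stated conditions. This implies about 250 g of recoverable extract per kilogram of this powder under comparably thorough extraction. That figure is total extract, mostly lipid, of which astaxanthin is only a fraction.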